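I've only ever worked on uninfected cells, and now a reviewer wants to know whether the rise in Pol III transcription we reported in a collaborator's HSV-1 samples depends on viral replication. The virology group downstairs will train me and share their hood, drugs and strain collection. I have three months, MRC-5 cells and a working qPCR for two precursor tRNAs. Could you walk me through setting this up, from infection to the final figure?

I'd compare wild-type infection with and without a viral DNA polymerase inhibitor, alongside an ICP4 mutant. Inhibitors also sharply lower total viral RNA, which may itself prevent the rise, whereas the mutant transcribes abundantly without replicating.

1. Spend month one on biosafety approval, training and titering your collaborator's strain, the mutant (on complementing cells) and its parent, then pilot 4, 8 and 12 hours.
2. Infect subconfluent MRC-5 at MOI 5 to 10 for one hour, wash and refeed.
3. Run mock and infected cells with and without phosphonoacetic acid (300 µg/mL, from adsorption onward) in three independent experiments. Include UV-inactivated virus to test whether entry suffices.
4. Measure both precursors in DNase-treated RNA with no-RT controls. Normalize to 18S, since HSV degrades housekeeping mRNAs.
5. Confirm both blocks by viral DNA qPCR.
6. Plot each replicate's fold change over matched mock beside viral DNA levels.

If the rise survives either block, it doesn't require genome replication. If both abolish it, compare total viral RNA by spike-in-normalized sequencing before claiming dependence.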